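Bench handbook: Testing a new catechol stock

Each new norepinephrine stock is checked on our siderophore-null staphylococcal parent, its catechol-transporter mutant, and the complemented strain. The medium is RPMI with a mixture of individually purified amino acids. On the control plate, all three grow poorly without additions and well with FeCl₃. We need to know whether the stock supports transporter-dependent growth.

1. Read the medium recipe. Casamino acids can supply catechol-like iron carriers that feed the parent, but not the mutant, in supposedly ligand-free wells. Our amino acids are purified, so that source is absent and the usual control stands.
2. Inoculate washed cells with and without the stock, since washing limits iron carryover.
3. Subtract each strain's untreated OD from its treated OD, both blank-corrected, to isolate the stock's benefit.
4. Accept the stock if the gain shrinks in the mutant and returns with complementation, because this ties growth to the transporter.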